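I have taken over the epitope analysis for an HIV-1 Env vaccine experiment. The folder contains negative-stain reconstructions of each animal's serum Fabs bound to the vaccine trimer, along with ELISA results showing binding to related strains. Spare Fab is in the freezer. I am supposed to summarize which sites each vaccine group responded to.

These reconstructions come from averaging particles, so I see only antibodies that decorated enough intact trimers. Weaker responses, particularly at conserved gp41 sites, could be missing throughout a group. A related trimer might uncover them, possibly by losing strain-specific binders.

I need a second map for every animal before summarizing anything. I will pick a stable, native-like, ELISA-reactive trimer that they never received and that preserves my sites of interest. Each probe gets its own overnight reaction, with 15 µg trimer and 0.5–1 mg Fab, followed by size exclusion. Conditions and particle counts should be comparable throughout.

After scoring epitopes and disassembly, I will merge each animal's lists into a minimum repertoire. The vaccine trimer stays in because the newcomer may miss gp120 responses. Then I will compare groups on each probe and on the merged lists, treating vanishing differences as possible detection effects.

The evidence for this is sparse, so rerunning the matched complexes will help me judge sampling noise. Important blanks get competition assays and the label "not detected with these probes."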